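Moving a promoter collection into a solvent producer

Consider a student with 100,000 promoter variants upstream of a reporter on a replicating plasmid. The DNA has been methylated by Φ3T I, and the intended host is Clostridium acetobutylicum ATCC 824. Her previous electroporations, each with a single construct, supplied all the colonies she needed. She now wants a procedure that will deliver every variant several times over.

Her most important decision is when to harvest. The traditional culture, collected near OD600 1 and washed once, may yield only thousands of transformants per microgram, too few for this collection. A procedure built on early exponential cells can yield millions. Keep the cells anaerobic throughout.

1. Grow serial dilutions overnight in 2×YTG at 37°C. Transfer 10 mL of one that is still growing vigorously into 310 mL of medium.
2. **Harvest at OD600 0.2–0.25.** The roughly fivefold larger culture offsets its low density. For more cells, grow more volume instead of waiting.
3. Spin in six tubes at 5,000 × g for 10 minutes at 4°C.
4. Wash each pellet with 40 mL and then 15 mL of ice-cold buffer (270 mM sucrose, 5 mM Na₂HPO₄, 5 mM NaH₂PO₄, pH 7.4), pooling into two tubes before the last spin.
5. Resuspend in 1.6 mL altogether and add DMSO to 10%. Proceed immediately, or freeze at −80°C and later thaw on ice for 20 minutes. Confirm the reported eight-week shelf life before relying on it.
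6. Hold 590 µL of cells with at least 10 µg of methylated plasmid in a chilled 4 mm cuvette on ice for two minutes. Pulse at 2.0 kV, 25 µF and infinite resistance.
7. Add 1 mL of warm 2×YTG, transfer to another 9 mL and incubate at 37°C for at least four hours.
8. Pellet at room temperature, resuspend in 0.5 mL and spread tenfold dilutions on selective clostridial growth medium.

Test every batch with a replicating plasmid, calculating efficiency as colonies ÷ (µg DNA × fraction of the whole transformation plated). Values near 10³ call for checking harvest density and methylation.

This control matters because the evidence is limited and success differs between laboratories. The contribution of each step is unknown, and long recovery can raise counts through cell division.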